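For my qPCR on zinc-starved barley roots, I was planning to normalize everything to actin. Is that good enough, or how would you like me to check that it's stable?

I wouldn't rely on actin alone, because zinc starvation changes root growth and actin expression can shift with it. Test it alongside three or four candidates from different pathways, such as EF1α, GAPDH, ADP-ribosylation factor and a ubiquitin-conjugating enzyme, then normalize to the geometric mean of the best two or three.

Run them on at least three, preferably four, biological replicates from every treatment and time point, using equal amounts of DNase-treated RNA, say 1 µg per reverse transcription. Each primer pair should give one melt peak, 90 to 110% efficiency and clean no-RT controls.

Plot raw Cq by treatment first. A good reference stays within about one cycle overall, with treatment means less than half a cycle apart. A consistent shift matters most, since half a cycle biases your results about 1.4-fold. Then rank the genes with geNorm, looking for M below about 0.5, and NormFinder, which accounts for treatment groups. Keep actin if it passes. If everything shifts together, check RNA quality and input before trying more genes.

Include a deficiency-induced gene such as HvZIP3 or HvZIP5 to confirm that starvation worked, and harvest the same root region at the same time of day.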